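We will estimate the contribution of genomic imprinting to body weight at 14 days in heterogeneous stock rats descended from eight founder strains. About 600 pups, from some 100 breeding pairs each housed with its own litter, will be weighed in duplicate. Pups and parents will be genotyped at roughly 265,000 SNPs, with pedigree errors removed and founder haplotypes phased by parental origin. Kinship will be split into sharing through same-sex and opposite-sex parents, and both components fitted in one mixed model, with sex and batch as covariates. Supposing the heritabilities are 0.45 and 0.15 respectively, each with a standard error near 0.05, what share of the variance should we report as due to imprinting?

Let's follow a gram of pup weight into the model. It comes from the pup's genes, but also from the womb and then, until day 14, almost entirely from one dam's milk, divided among however many littermates there are. Duplicate weighing removes balance error but keeps all of that. Sex and batch remove little of it, because litters within a batch still have different mothers.

Next we follow the alleles. Without imprinting, an allele acts alike whichever parent supplied it, so the two suitably scaled components should match. That tempts us to report 0.45 minus 0.15, or 0.30. But littermates share their mother's alleles maternally and their father's paternally, so nearly all their extra kinship goes into the same-sex matrix. That matrix therefore looks much like a table of who shared a nest. With no litter term, resemblance from milk, womb and litter size lands there, as can some dominance variance. Accurate phasing cannot redirect it.

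How much would we need? Siblings share about half their alleles, so a litter effect of roughly 15% of the variance could add up to about 0.30 to that component. Sharing between families and variation in sharing among siblings will temper this, but sibling resemblance carries much of our information. In suckling rodents, maternal and litter effects commonly reach 15% and often greatly exceed it. They could explain the whole gap, and our standard errors do not cover that bias.

So we should report no imprinting share from this fit. The 0.30 is an excess that mixes any imprinting with maternal and litter effects, and is probably mostly the latter. We should refit with a litter random effect, litter size and, if estimable, maternal genetic effects, expecting a smaller gap and much wider uncertainty. Comparing reciprocal heterozygotes within litters would give cleaner evidence, while cross-fostering would help separate postnatal care only.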